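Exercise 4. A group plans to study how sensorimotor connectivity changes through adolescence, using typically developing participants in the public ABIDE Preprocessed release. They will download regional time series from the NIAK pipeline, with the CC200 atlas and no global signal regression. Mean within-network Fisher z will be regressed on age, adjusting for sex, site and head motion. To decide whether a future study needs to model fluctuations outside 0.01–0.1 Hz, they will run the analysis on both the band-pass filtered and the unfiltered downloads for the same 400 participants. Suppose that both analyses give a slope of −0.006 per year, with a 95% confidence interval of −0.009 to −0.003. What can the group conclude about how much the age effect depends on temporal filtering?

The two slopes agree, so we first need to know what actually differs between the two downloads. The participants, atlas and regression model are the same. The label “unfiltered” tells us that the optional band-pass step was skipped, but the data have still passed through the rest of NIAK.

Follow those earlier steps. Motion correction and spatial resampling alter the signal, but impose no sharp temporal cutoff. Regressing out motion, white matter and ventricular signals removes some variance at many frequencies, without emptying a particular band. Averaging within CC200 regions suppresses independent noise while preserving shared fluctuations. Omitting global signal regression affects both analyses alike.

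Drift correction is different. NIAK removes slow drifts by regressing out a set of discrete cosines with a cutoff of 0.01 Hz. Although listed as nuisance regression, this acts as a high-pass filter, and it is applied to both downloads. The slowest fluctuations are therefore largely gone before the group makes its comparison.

Now follow the last step, the optional band-pass itself. The whole comparison rests on it, and so far we have only a description of what it was meant to do. If it was skipped, or the same output was stored under both names, matching slopes would be guaranteed whatever the biology. An unchanged answer is informative only once we know that the input changed.

Nothing in the stated numbers proves such a fault. However, empirical testing, though limited, has found that the two NIAK variants contain the same values and that neither received the band-pass. The group can see this for themselves by computing the largest absolute difference between the paired series for each participant. I expect it to be zero.

They should therefore draw no conclusion about sensitivity to filtering, even above 0.1 Hz, and I hold that view with high confidence. After comparing the files, they should filter the regional series themselves, confirm the attenuation in the spectra, and regress the resulting change in connectivity on age with the same covariates. That would estimate the dependence they care about, for whatever frequencies the earlier processing has left.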